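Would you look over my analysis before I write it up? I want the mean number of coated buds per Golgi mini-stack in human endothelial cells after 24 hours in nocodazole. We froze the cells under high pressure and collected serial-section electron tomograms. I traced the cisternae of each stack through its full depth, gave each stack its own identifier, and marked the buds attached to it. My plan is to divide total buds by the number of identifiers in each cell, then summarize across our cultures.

Your plan is sound, and you can use the ordinary average.

The denominator needs more care when nocodazole-treated cells are measured as fluorescent puncta. In endothelial cells, perhaps half of those puncta are unresolved pairs of stacks, which raises the amount per object to about 1.5 times the amount per stack. There, one estimates stack number from length, at roughly 0.6 μm each, and divides by the total. Labs differ on how much pairing they find, so you would need to check it in your cells if you later moved to fluorescence.

You, however, traced the cisternae and labeled each stack individually. Two stacks lying side by side already have two identifiers, so a length-based estimate would add nothing, and dividing by 1.5 would make a correct answer too low.

Go ahead and divide buds by stacks for each cell. Average the cell values within each culture, and show the variation between independent cultures. In the methods, state how you recognized a coated bud and that you counted stacks directly in the reconstructions.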